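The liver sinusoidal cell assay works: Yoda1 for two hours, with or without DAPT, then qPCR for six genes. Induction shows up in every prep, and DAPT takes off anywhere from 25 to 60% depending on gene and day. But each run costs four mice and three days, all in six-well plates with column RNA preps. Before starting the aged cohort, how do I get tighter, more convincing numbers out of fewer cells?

Move to 48-well plates and make each mouse its own experiment, with every treatment run on its cells. Much of your spread is probably prep variation plus the noise of dividing one fold change by another.

1. Seed about 100,000 to 150,000 cells per collagen-coated well, since LSECs barely divide. Vehicle, DAPT, Yoda1 and both drugs in duplicate take roughly a million cells, which one liver should supply. If yields are low, use 96-well plates at 40,000 to 50,000 per well.

2. Treat at a fixed time after plating, ideally the next morning, because LSECs dedifferentiate quickly. Check purity in each prep.

3. Standardise dosing with single-use aliquots, matched DMSO and a one-hour pretreatment with 10 µM DAPT. Keep your usual Yoda1 concentration, but dilute it just before use, as it precipitates easily.

4. Replace the columns with a direct lysis RT-qPCR kit that includes DNase. If weak transcripts come up beyond about 32 cycles, fall back on microcolumns eluted in 12 to 15 µl.

5. Normalise to two reference genes that are stable with age and treatment. Choose one or two primary targets in advance, such as Hes1 or Hey1 if they are on your panel.

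6. Average the duplicate wells and analyse ΔCt values, paired by mouse. The interaction between Yoda1 and DAPT tests whether the drug reduces induction beyond any effect on baseline. Plot every animal and report confidence intervals.

Before committing aged animals, split one young prep between the old and new formats, then run three or four individual mice to estimate the cohort size. Disagreement between duplicate wells points to handling, while tight duplicates with differing mice point to isolation or biology. Process young and aged animals together each day, and allow for lower aged yields.

Partial inhibition may well be the true result, but DAPT can also weaken Yoda1-evoked calcium entry, which could explain your smaller losses without involving Notch. This may differ in LSECs, so check with fura-2 in the young pilot, using your doses and timing. Also add wells with the ADAM10 inhibitor GI254023X at 5 µM, with and without Yoda1, and confirm on one blot that both inhibitors suppress cleaved Notch1. If GI254023X reduces induction while sparing calcium entry, the case for Notch is much more convincing.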